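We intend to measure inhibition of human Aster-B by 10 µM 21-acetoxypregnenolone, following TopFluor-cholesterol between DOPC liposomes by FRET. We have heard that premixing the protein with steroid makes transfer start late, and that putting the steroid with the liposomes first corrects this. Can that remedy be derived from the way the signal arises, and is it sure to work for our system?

For this system, the remedy is known to remove nearly all of the lag. Its explanation is likely rather than proven, and step 3 contains the assumption.

1. TopFluor-cholesterol excites nearby rhodamine in the donors, so sensitized emission F falls as the sterol leaves. Define S(t) = F(t)/F₀, where F₀ is the signal before protein addition.
2. The signal can also change without protein. The protein's contribution is therefore v = slope of S − slope of the matching protein-free trace.
3. Assume that premixing saturates the protein with steroid, which then moves into the membranes and frees the protein to carry cargo. Such steroids are known to enter bilayers, but that supports the assumption only indirectly.
4. Transfer would then start near zero and accelerate as protein became available. Whatever the cause, premixed traces do stall and then steepen, with longer lags at higher doses. Their initial slopes consequently overstate sustained inhibition.
5. On the same assumption, letting steroid enter the membranes beforehand should bring the starting rate close to the sustained rate. Incubate it for two minutes with donors and acceptors at 8 µM lipid each, then add protein to 125 nM. Treat solvent-matched vehicle and protein-free controls alike.
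6. An initial slope is representative only if no acceleration follows it. Sample every ten seconds for ten minutes, or longer while a trace is stalled or speeding up, and inspect all of it.
7. Without a lag, the fraction of activity remaining is the ratio of initial rates, so inhibition equals 1 − v(steroid)/v(vehicle).
8. With a lag, find the steepest slope m, at time t* after protein addition and signal S*. Its tangent reaches the baseline S = 1 at t* + (1 − S*)/m. Report that lag and m separately.

Use the protein-last order, and expect a nearly immediate start with inhibition that remains partial.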